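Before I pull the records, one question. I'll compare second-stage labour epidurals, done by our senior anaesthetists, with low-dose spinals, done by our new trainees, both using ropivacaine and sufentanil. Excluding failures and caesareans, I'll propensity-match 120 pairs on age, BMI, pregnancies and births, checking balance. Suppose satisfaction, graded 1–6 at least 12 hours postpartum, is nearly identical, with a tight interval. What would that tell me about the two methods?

Let's draw two boxes, with epidural and senior in one, and spinal and trainee in the other. We have nobody in the crossed combinations, so the difference we measure is the technique effect plus the operator effect. Matching on age, BMI and obstetric history cannot separate them, and adding seniority to the model would fail because it predicts treatment perfectly.

Could the operator effect be big enough to matter? Needle attempts, time to pain relief, reassurance and handling of a patchy block all feed into satisfaction. A spinal is technically simpler, which helps the trainees, but we would need only a few tenths of a point to cancel a plausible benefit from its faster onset. That is entirely credible with new trainees, and a tight interval only measures the combined effect precisely.

Now let's look at who leaves the boxes. By excluding failures, we remove some of the least satisfied women, and failure depends on both technique and experience. Even a modest difference in failure rates could be hidden, making the remaining groups look more alike.

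So we could say that, among matched women with successful blocks and vaginal births, trainee spinals and senior epidurals received similar satisfaction scores. We could not say that the methods are equivalent, or infer that spinals would win in equal hands. Before pulling the records, let's look for a period or site where the same grade performed both, compare within operator or grade, and keep failures in. Without that overlap, we need a prospective comparison.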